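Can a measurement capture everything and still miscount? In overactive fly nerve endings, spontaneous signals supposedly reflect one parcel of transmitter apiece. Several parcels probably escape at once, so using those signals as a yardstick understates how many a stimulus releases.

Purified viral carriers for gene delivery mislead in a related way. They gather in plain buffer, probably held by sugars, and scattered light makes each gathering look like one huge particle. Each method takes a bundle for a single item.

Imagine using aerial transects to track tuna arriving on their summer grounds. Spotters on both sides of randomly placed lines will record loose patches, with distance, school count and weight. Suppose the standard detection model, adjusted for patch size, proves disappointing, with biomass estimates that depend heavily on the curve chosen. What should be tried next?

A sighting is also a bundle, with schools in place of parcels or particles, though human judgement ties it. Spotters may make small bundles nearby and large ones far away. Any curve could misread that as small patches vanishing with distance, and overstate the arrivals by replacing fish that were never missed.

Before trying another curve, add up the contents. Plot all schools and all biomass in distance bands of equal width. A fall in those totals supports modelling detection, ideally of separate schools. If they remain even while sightings decline, switch to a strip transect over that range, and track arrivals with a simple index of biomass per area searched.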